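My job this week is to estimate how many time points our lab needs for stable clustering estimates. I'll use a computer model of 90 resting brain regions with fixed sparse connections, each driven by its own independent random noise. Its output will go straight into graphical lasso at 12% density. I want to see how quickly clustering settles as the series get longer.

Measured fMRI series can carry traces of head movement even after motion correction. For young adults with 90 regions, that shows up in graphical lasso as correlations between movement and global metrics, mainly at 5–25% density or so. Regressing out the global signal beforehand weakens them, so my 12% would ordinarily prompt me to run both versions.

But my series never pass through a scanner. The model has no moving head and no common nuisance input. Whatever the regions share comes from the connections I specified, and removing their average would take away part of the very structure I'm estimating.

I'll generate repeated runs at each length, discard the initial settling period, and standardize the series. Then I'll tune the penalty to 12% for every run and calculate clustering. Plotting its mean and spread against length, with a very long run as the reference, will show the sampling error under this model.

I'll fit the output directly and pick the shortest length that meets our precision target.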